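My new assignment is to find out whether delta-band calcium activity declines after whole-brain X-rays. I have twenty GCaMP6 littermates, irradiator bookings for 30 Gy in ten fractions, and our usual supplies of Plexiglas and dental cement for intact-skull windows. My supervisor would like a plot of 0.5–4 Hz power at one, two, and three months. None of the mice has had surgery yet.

My instinct is to implant now so that each mouse serves as its own control. But the X-rays could then degrade the windows, and the resulting background and blur would lower measured power. Losing a tenth of the amplitude would cost about a fifth of the power. Shams would keep their clear windows and make the false deficit look convincing.

So surgery waits, and I do without a baseline. I will randomly assign ten mice to radiation and ten to sham anesthesia, then implant all twenty roughly one to two weeks after the last fraction, as scalp and weight permit. After recovery and a week of habituation, both cohorts get imaged at every monthly point. The plot will show hemoglobin-corrected power against concurrent controls.

Little is established about how badly windows suffer, so I will also track raw fluorescence, reflectance, and vessel definition at unchanging settings. A loss confined to delta, above the noise floor, would favor biology. An even drop across frequencies would send me back to inspect the windows.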